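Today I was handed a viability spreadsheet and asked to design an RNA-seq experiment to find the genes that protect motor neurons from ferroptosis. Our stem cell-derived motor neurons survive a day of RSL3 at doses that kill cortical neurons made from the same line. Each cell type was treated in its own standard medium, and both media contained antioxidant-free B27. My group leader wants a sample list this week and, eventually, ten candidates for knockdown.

The gene hunt assumes that the resistance belongs to the cells, but the media differed too. Motor neuron recipes often include β-mercaptoethanol (BME), which can suppress RSL3 killing despite antioxidant-free B27 and despite the drug acting downstream of cysteine supply. Sequencing two neuron types would give me plausible candidates even if an additive explained the whole survival gap.

Before listing samples, I will compare the full recipes for thiols and other antioxidants. If BME is there, I will retest both cell types in one shared treatment medium, with and without it, washing out the old medium and checking that vehicle controls stay healthy. Reports of this protection are inconsistent, so I need our own answer.

I will halve RSL3 stepwise from 2 µM to under 1 nM, treat for 24 hours, and normalize blank-subtracted signals to each condition's vehicle. Dividing the EC50 with BME by the EC50 without it will tell me how much the additive contributes.

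I will order sequencing only if a gap persists without BME and 1 µM ferrostatin-1 rescues the killing.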